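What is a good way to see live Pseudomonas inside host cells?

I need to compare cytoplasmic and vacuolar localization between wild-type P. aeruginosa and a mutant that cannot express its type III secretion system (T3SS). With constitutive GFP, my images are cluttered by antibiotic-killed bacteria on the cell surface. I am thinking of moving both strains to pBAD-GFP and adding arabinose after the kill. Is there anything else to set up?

Give the strains different labels. In bacteria carrying pBAD-GFP, arabinose can lower effector secretion and make cytoplasmic spread less frequent. The null mutant is confined to vacuoles either way, so treating both alike tends to shrink the difference you want to measure.

Put a T3SS-promoter GFP reporter in wild type, which then needs no inducer. Use pBAD-GFP only in the null mutant. Infect at a multiplicity of 10, change to 200 µg/mL amikacin with propidium iodide at 3 hours, and give the mutant 1% L-arabinose at 3.5 to 3.75 hours. Take hourly images between 4 and 20 hours, scoring location in invaded cells that exclude the dye. Intensities from the two promoters are not comparable.

Your wild-type result will describe T3SS-expressing bacteria, because vacuolar bacteria with the system off are invisible. Inside/outside antibody staining of parallel fixed wells can recover them.

This bias is documented in just one background with one construct. Check yours by comparing wild-type spread under each label, and EGTA-triggered secretion with and without plasmid and arabinose.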